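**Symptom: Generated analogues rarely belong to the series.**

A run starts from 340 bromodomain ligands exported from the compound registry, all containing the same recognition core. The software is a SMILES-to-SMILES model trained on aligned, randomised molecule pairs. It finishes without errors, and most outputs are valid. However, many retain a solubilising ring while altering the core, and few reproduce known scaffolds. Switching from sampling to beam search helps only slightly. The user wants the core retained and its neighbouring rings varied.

**Likely cause:** The exported strings begin in the solubilising ring. Such models appear to carry opening tokens over and make their changes further along. Switching decoders leaves that order untouched.

**Main fix:** Put the recognition core at the head of every input. Identify its atoms by substructure matching, then loop over random RenumberAtoms permutations, writing SMILES with canonical=False. Inspect _smilesAtomOutputOrder and save one string per ligand whose leading atoms are the core. Where branching prevents this, save the one that gets through the core fastest. Setting only the root atom does not ensure this.

**Then:** Return to multinomial sampling, which tends to benefit more from reordering than beam search does. Use temperature 1.2, reject unsalvageable partial strings and allow thousands of outputs per ligand. If the core must stay unchanged, supplying its opening tokens as already decoded can help a little more. Make sure the variable positions remain free.

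**Verify:** The explanation is inferred and the fix is not widely tested. Rerun a few ligands both ways at full budget, looking for more intact cores and more known scaffolds besides each input's own.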